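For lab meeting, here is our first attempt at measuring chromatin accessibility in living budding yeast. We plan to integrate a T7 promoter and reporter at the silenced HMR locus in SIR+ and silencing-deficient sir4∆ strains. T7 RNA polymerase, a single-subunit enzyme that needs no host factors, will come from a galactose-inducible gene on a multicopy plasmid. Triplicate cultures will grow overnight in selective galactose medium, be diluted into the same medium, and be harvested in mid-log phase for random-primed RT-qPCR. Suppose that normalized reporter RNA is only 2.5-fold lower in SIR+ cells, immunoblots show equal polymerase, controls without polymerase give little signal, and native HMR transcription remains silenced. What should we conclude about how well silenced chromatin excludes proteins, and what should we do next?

My first reading is that silenced chromatin barely excludes a foreign protein, since it reduces the reporter only 2.5-fold. I want to see whether accumulated RNA can support that.

Unequal polymerase is answered by the blots. Host transcription or contaminating DNA should appear in the controls without polymerase, and little does. Wholesale collapse of silencing is hard to square with native HMR remaining off, although that does not exclude brief or local openings.

What else does the induction do? Galactose is both inducer and carbon source, so these cells divide for many generations while a multicopy plasmid keeps them full of polymerase. Every division sends a replication fork through HMR, after which chromatin must reassemble. The enzyme is waiting at each opening. It is also a processive motor, so once it starts, its passage may disturb nucleosomes and help the next molecule enter. Host transcription, which needs a large complex to assemble, could stay silent throughout. Random priming will count the resulting RNA whether or not it is capped or polyadenylated.

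Thus a locus that is nearly closed for most of the cycle could still yield considerable RNA. Abundant polymerase could also saturate the sir4∆ reporter, compressing the ratio further. I cannot tell whether either happens, but both fit every stated control. The alternative, that assembled silent chromatin really is quite permeable, fits too.

To separate these, the polymerase should first meet the locus after chromatin has assembled, with no fork coming. I would grow cells in raffinose, arrest them in G1, then add galactose and compare early RNA accumulation at matched, low polymerase levels, alongside cycling cultures induced identically. I know that sir4∆ cells normally resist alpha factor because they express both mating programs, so both strains should be MATa with HML deleted.

I am confident only that Sir proteins reduce steady-state T7 output 2.5-fold under prolonged induction in dividing cells. I would present that and run the arrested induction next. A much larger ratio would reveal a barrier that the first design hid, while a similar ratio would support modest exclusion of this polymerase.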